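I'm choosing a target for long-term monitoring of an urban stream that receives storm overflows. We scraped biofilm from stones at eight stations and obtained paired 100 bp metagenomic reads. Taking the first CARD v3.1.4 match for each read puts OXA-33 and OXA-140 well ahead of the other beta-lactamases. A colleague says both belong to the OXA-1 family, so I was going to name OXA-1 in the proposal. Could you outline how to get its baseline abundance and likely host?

Make OXA-4 your working candidate, and confirm it by assembly before naming it outright. Your colleague has the family right, but the two entries point to a particular member. In v3.1.4, each is an exact, shortened duplicate of OXA-4. Taking first matches scatters one gene's reads across such names, and relabelling them OXA-1 overlooks which allele they duplicate.

1. Verify this first, because the target depends on it. Extract the family from your database and align it. The 768 bases of OXA-33 and the 705 of OXA-140 lie within the 831 of OXA-4. Combine contained entries with their longer allele regardless of its own count, keeping alternatives if more than one fits. Leave independently supported variants apart.
2. Run the reads again, allowing equal best matches, and calculate the proportion that tie. Many 100 bp reads will miss every informative position.
3. Build an assembly for each station and call its genes. Check them against full-length references, including reference coverage and the next-best matches, as a partial entry may still appear first. Accept an allele only when the whole gene separates it from its relatives.
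4. Use nucleotide mapping to check that reads cover the gene evenly and agree at informative positions. Mixed bases may indicate an additional allele.
5. Set each station's baseline to (reads on the complete gene / 831) / (16S reads / 16S length), counting no read twice.
6. Before suggesting a host, compare mean depth on the gene and its contig. Comparable depths support that placement. Greater gene depth suggests it also occurs elsewhere, and greater contig depth suggests versions without it. Interpret neighbouring genes cautiously, since stream bacteria can carry clinically familiar alleles.

For now, the proposal can read, "an OXA-1 family gene, provisionally OXA-4, originally labelled OXA-33 and OXA-140." Repeat the reference alignment if you change CARD releases during monitoring.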